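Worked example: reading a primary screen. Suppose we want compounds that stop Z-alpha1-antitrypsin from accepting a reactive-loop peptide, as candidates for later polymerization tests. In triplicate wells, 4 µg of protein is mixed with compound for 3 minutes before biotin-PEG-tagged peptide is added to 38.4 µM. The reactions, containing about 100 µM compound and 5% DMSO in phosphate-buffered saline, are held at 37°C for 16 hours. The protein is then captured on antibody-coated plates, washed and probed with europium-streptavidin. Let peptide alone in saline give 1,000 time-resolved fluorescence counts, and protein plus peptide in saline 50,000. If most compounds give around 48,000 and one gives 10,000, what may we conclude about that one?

The first detail to notice is that the compound wells contain 5% DMSO, whereas the 50,000-count reference contains only saline. DMSO can affect protein conformation and peptide solubility, and 16 hours at 37°C gives it time to act. Could the solvent be responsible for the low signal?

For that to be so, 5% DMSO would have to suppress binding substantially wherever it was present. Yet every compound well contains the same amount, and most give about 48,000 counts. Since most compounds in a screen are inactive, those wells serve as a practical solvent control. They lie only 2,000 counts, or about 4%, below the saline reference. The solvent therefore has little effect on this readout and cannot explain a further fall of 38,000 counts with one compound.

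We can now calculate the size of the effect. Subtracting the 1,000-count background leaves 47,000 counts for a typical compound and 9,000 for the exceptional one. The remaining signal is 9,000 divided by 47,000, or about 19%, which corresponds to about 81% inhibition. Using the saline reference instead gives 1 minus 9,000/49,000, or about 82%. The choice of reference makes no practical difference.

Because the protein is captured and free peptide is washed away, the europium signal reports biotinylated peptide retained with the antitrypsin. Provided the triplicates agree, this compound is a clear primary hit, reducing the peptide-binding signal by about four-fifths at 100 µM. It should go forward as a candidate blocker of reactive-loop peptide insertion, through the usual dose-response confirmation and into the planned polymerization tests.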